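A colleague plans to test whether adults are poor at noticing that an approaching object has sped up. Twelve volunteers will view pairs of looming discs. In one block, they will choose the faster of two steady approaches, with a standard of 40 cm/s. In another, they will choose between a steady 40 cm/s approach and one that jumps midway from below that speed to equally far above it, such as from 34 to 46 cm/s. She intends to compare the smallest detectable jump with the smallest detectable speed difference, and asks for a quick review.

A jump centred on the standard is twice as large as the speed difference between the two intervals. Her example jumps by 12 cm/s, yet it is never more than 6 cm/s from the steady disc. With equal, independent Gaussian noise on each speed estimate, scoring the whole jump makes an equally sensitive volunteer look about 1.4 to 2 times worse.

She should fit accuracy against final speed minus 40 in the jump block, and against test speed minus 40 in the steady block. She should then read both thresholds at 75% correct and estimate the jump-to-steady ratio within volunteers, with a confidence interval. Whole-jump thresholds belong in a labelled second analysis.

If the ratio is near 1, she could safely write, "We found no evidence of a deficit on the between-interval scale, and observers probably compared start or end speeds." Writing "Sensitivity was equal" would go too far, since inefficient use of the jump can give the same ratio. I recommend approval once the plan requires a ratio reliably above 1 for any claim of a deficit.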